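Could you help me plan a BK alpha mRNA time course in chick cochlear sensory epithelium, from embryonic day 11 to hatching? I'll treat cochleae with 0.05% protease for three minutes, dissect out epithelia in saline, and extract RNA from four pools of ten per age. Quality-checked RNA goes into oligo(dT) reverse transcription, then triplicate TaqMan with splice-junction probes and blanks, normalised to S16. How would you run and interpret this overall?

Let's start with amounts. At roughly 30,000 cells per epithelium and 5 pg of RNA per cell, ten give us about 1.5 μg before losses, enough for 100–200 ng per reverse transcription. Three minutes in protease is short against typical mRNA half-lives of hours, provided we lyse each epithelium promptly.

Could RNA from torn neighbouring tissue ride along? If an epithelium's worth leaks into 2 mL of saline and we transfer 2 μL, we add about 0.1%. That RNA would need to be a hundredfold richer in BK to add even 10%, and a rinse reduces it further. Genomic DNA is similarly unconvincing, because our probes span splice junctions, and minus-RT wells will confirm this.

So we can run it as planned. We might sample E11, E14, E16, E19 and hatching, dissecting to the same boundaries and using equal RNA inputs. We target a BK junction shared by all splice variants, confirm similar assay efficiencies and steady S16 Cts, then average triplicates and calculate ΔΔCt against E11, with four pools per age. A rise is likeliest as hair cells mature, and we read it as more BK alpha mRNA relative to S16 across the whole epithelium.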